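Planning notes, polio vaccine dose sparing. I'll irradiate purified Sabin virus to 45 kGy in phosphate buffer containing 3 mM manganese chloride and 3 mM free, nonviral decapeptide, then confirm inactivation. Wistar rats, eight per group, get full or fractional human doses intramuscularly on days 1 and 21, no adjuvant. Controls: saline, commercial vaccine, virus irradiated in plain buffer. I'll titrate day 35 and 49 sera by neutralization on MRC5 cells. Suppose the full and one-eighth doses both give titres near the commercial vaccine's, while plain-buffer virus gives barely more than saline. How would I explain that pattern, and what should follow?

The two irradiated preparations differ in what protected them during exposure and also in what gets injected, so both need considering. Radiation inactivates the virus by damaging its RNA, but in plain buffer, radicals also oxidise the capsid and destroy conformational epitopes. The manganese-peptide mixture should limit that protein damage.

Could antibodies to the decapeptide contribute? A free ten-residue peptide without a carrier is a poor immunogen and is cleared quickly. Even if some antibodies formed, they would have to recognise and neutralise poliovirus to affect your titres, which is very unlikely for a nonviral sequence.

Manganese can act as an adjuvant, and the plain-buffer group lacks it. However, undiluted mixture contains only about 17 μg per 100 μl, and dilution of purified virus to a human dose should lower that considerably. An adjuvant also cannot restore destroyed epitopes, so it is unlikely to explain the whole gap. Adding the mixture to plain-buffer virus after irradiation would separate the two effects.

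The comparison with commercial vaccine needs more care. Similar titres across an eightfold dose range suggest that the boosted response is near its plateau, where one-eighth of the commercial dose might do equally well. That limits any claim of superiority, though it leaves the contrast with plain buffer intact.

I would explain the pattern as preservation of neutralising epitopes during inactivation, with one-eighth of a dose sufficient to give a response near the commercial vaccine's in these rats. Next, confirm D-antigen retention before and after irradiation, and run both vaccines through matched dilutions, down to perhaps 1/32 or 1/64, including sera taken before the boost. Compare them for each serotype on a common antigen basis, since Sabin and conventional D-antigen units are not automatically interchangeable. That will give you the actual dose-sparing factor.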